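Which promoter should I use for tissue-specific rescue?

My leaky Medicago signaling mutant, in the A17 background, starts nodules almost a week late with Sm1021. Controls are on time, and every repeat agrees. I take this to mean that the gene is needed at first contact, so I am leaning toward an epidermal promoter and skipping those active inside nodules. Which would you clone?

Best answer: Counts like yours come from a plant and a bacterium acting together. Sm1021 is a mediocre partner for A17, and a leaky mutant can lag with it even when controls keep pace. Your repeats all share that partner.

Hold off cloning. Give mutant and wild type either Sm1021 or the highly compatible WSM419, equally dosed, and tally primordia, white nodules and pink nodules near days 4, 10 and 18. If the lag behind wild type persists with both, early-acting promoters make sense. If WSM419 removes it but pink nodules stay scarce, include nodule-active promoters.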